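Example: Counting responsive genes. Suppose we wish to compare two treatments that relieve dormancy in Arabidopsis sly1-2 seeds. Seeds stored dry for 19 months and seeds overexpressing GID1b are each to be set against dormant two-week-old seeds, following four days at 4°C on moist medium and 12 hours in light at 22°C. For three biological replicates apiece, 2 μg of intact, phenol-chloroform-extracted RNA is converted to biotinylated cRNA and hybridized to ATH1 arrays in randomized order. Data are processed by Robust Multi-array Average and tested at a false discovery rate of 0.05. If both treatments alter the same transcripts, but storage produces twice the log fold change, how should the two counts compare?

A gene is counted when its change is large relative to its standard error, so the count measures detectability as well as the number of transcripts affected. With equal replication and similar scatter, doubling the log fold change roughly doubles the test statistic. As a rough illustration, a standard deviation of 0.25 log2 units gives a standard error of about 0.2. Changes of 0.5 and 1.0 then give statistics near 2.5 and 5, so a threshold near 4 would usually miss the first and detect the second. The false discovery procedure widens this gap, because more strong results permit a more lenient p-value cutoff.

Weak signals could conceivably distort the counts, since RMA compresses changes near background. However, both comparisons concern the same transcripts and probes, with equal amounts of intact RNA and randomised hybridisation. Reversing the ranking would require a substantial signal deficit specific to the stored seeds, and nothing suggests one. Dim transcripts will mainly be missed in both comparisons, more often where the effect is smaller.

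Scatter need not cancel either, because stored and transgenic seeds differ in history and may progress towards germination with different synchrony. The shared dormant reference contributes the same error to both, however, and the storage comparison would need about twice the overall standard error to lose its advantage. That is a large difference, with no evidence for it here.

Storage should therefore yield more significant genes, probably many more, with the GID1b list largely contained within its list. There is no fixed ratio: the counts could differ many times over if most GID1b effects fall just below the threshold, and would converge only if both sets of effects were large. The longer list would not show that storage affects more genes. Plotting one set of log fold changes against the other would reveal the shared response, with a slope near two, somewhat flattened by noise.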